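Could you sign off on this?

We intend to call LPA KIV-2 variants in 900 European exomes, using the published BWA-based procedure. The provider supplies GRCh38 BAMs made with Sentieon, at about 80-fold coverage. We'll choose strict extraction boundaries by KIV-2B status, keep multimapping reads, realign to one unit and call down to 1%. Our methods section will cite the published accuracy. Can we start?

Reply:

You are borrowing an accuracy figure while replacing the first stage of the procedure that earned it. If that stage determines what later stages may see, care further down won't compensate for the substitution.

In your case, genome mapping apportions reads between KIV-2 and almost identical neighbouring kringles. Even perfect boundaries miss reads placed elsewhere and admit neighbours placed within them. You risk both missed and false variants, under a quoted accuracy you haven't achieved. The cost can be around twenty points of F1, although evidence is limited and doesn't separate software from settings or reference.

Please add one step before starting. Although Sentieon reimplements BWA-MEM, its output can't be assumed interchangeable, and realignment to a single unit preserves the consequences. Get the raw reads, or name-group each entire BAM and export paired FASTQ. Remap all reads to the whole genome using the validated BWA command, version and reference, and extract from that. Then check a subset against repeat-specific amplicons and report your own F1.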